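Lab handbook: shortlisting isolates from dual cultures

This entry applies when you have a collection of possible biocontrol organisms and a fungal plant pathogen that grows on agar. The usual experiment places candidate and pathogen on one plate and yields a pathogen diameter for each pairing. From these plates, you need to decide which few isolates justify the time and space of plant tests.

1. Use two or more pathogen strains, with at least three plates per pairing. An isolate lethal to one strain may barely harm another.
2. Run pathogen-only and non-antagonist controls, adding pathogen self-pairings for filamentous candidates. Inactive neighbors also restrict growth.
3. Before controls touch the rim, record inhibition as 100 × (C − T)/C, with C the diameter alone and T the paired diameter. Reject nothing yet, because weak inhibitors can kill a colony after it expands.
4. **Subculture the pathogen from every plate onto fresh medium.** Only this step tests survival. Keep plug size and position constant, and avoid the candidate.
5. When control plugs are well grown, compute 100 × treated regrowth/control regrowth, subtracting the plug from both. Zero points to killing, and roughly 100 to temporary suppression.
6. Flag disagreeing replicates and plugs that sprout the candidate, since carryover can imitate death.
7. Rank first those isolates that stop or greatly reduce one strain's regrowth and inhibit the others beyond the non-antagonist. Add other killers and strong temporary suppressors, as neither type is proven better on plants.
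8. Verify identity and safety, because a killer may itself attack plants.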